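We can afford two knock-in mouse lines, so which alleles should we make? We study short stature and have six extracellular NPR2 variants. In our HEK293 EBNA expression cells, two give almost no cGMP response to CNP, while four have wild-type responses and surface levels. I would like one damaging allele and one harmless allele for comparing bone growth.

Ordinarily you would pick the variant closest to wild type as harmless, but production cells can hide defects in both your readouts, possibly through better folding. The evidence is limited, but checking costs less than a mouse line.

Assay those four identically in chondrocytes and an unrelated non-production line. Correct for transfection and score (variant − empty vector)/(wild type − empty vector) against each host's benign and pathogenic controls. If you have a mild folding mutant, confirm that it fails. Choose your comparison allele only from variants that pass in both hosts.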